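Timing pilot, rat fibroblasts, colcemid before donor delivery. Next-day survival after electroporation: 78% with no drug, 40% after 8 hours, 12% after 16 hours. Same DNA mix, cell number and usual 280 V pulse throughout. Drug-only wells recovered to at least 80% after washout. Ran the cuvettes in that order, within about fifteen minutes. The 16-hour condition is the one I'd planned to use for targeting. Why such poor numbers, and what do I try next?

Most likely, colcemid is making the cells vulnerable to the pulse. Longer treatment leaves more of them arrested in mitosis, so 280 V becomes too harsh even though they recover from the drug alone. Nocodazole can do this to fibroblasts, though not consistently, so confirm it for colcemid in your cells. Run order is a weaker possibility, if the later samples sat in electroporation buffer, but fifteen minutes is unlikely to explain that drop.

Retitrate on 16-hour cells at 160, 200, 240 and 280 V, with an unpulsed sample given the same washes and buffer time. Resuspend each just before pulsing, and run untreated cells at 280 V first and last. Rescue at lower voltage points to pulse sensitivity, a poor final untreated cuvette points to waiting time, and a poor unpulsed sample points to handling. For those last two, shorten the time in buffer and spin gently, around 150 g. Keep the floating cells at harvest, since they're the mitotic ones.

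Include a GFP plasmid and choose by live GFP-positive cells per cell input, because a gentler pulse can also deliver less. If there are enough cells, run the same series at 8 hours.

If nothing gives decent survival and delivery, pulse untreated cells at 280 V and add colcemid after they reattach. Or try 70 µg/mL nocodazole in the cuvette with untreated cells, plating drug-free and changing the medium after 15 to 18 hours. That may improve knock-in more than pretreatment does, but check it against matched DMSO by junction PCR. Keep a no-drug arm in the targeting experiment either way, since at present the 16-hour arrest needs to improve targeting more than sixfold just to break even.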